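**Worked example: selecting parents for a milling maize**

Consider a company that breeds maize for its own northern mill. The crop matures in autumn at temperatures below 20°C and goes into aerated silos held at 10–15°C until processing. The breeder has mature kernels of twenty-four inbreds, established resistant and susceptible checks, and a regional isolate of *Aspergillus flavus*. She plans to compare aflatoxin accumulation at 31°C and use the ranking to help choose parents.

The design depends on how warm the crop will become. When grain faces hot harvests or storage, a 31°C assay can flatter a line. Its resistance may vanish at 35°C, where the fungus still produces toxin freely, so candidates for those regions need a second, hotter screen. How widespread this weakness is remains uncertain. Here, mature grain stays below 20°C and is stored colder still. Heat will not challenge its resistance, and the breeder can proceed at 31°C.

1. Weigh 10 g portions of intact, viable kernels into flasks, adjust them to 25% moisture, and inoculate them uniformly. Fit gas-permeable stoppers and provide at least three replicates per inbred in each of two runs.

2. Include both checks and a killed-kernel control. The latter shows whether the fungus can make toxin under the assay conditions. It does not measure the embryo's contribution alone, because autoclaving may also disturb the kernel surface.

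3. Incubate for five days at 31°C. Do not cool the assay to imitate the silos. Even at 25°C, living kernels may accumulate too little toxin for good and poor lines to be told apart.

4. Determine both aflatoxin and sporulation. A line can rank well for one and poorly for the other.

5. Verify that the susceptible check contains clearly more toxin than the resistant check. If even the killed kernels contain little, investigate fungal suppression before calling any line resistant.

6. Compare inbreds using log-transformed concentrations, allowing for differences between runs, and shortlist those with the lowest means.

7. Assay the shortlist separately after making a shallow cut over each embryo. Resistance in sound kernels may not survive injury.

The resulting ranking is a reasonable basis for choosing this mill's parents. As with any assay of mature kernels, resistance in the standing crop must be established in the field.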